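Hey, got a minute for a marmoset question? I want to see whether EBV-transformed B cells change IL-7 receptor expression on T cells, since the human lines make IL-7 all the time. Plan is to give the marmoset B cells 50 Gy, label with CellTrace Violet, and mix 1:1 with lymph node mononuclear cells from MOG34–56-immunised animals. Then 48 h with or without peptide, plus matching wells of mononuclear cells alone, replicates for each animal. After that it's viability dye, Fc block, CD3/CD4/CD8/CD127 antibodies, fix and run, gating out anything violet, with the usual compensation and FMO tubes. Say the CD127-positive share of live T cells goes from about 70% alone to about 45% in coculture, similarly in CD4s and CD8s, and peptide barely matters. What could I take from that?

You could conclude that the transformed B cells lower surface CD127 on both CD4 and CD8 T cells, and that this doesn't need added MOG peptide. That fits a response to IL-7, though it wouldn't yet identify IL-7 as the cause.

Going from 70% to 45% means about a third fewer positives, which is convincing if it repeats in each animal's paired wells. The violet gate keeps the B cells from diluting your count, and the mononuclear-only wells cover the effect of 48 hours in culture. Peptide-specific T cells should be a small minority even after immunisation, so a broad, peptide-independent shift points to something most T cells can sense.

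My one thought was whether IL-7 sitting on the receptor could just be hiding it from your antibody. For that, your clone would have to compete with IL-7, and most receptors on the affected cells would have to stay occupied through washing and staining. B cell lines generally release roughly picomolar amounts, while your antibody goes on at roughly nanomolar levels after the medium is gone. Also, receptor that binds IL-7 at 37 °C gets internalised, and the signal turns down new CD127 transcription within hours. After two days, real loss is much the likelier explanation, so I'd read the stain at face value.

Report the paired percentages with CD127 median fluorescence, which will show whether the whole population has dimmed. To find the cause, I'd next add a neutralising IL-7 antibody that recognises the marmoset cytokine, alongside an isotype control, and try B cell supernatant or a transwell. Other cytokines and contact-dependent activation also lower CD127, but transfer by supernatant and rescue by the antibody would make a good case for IL-7.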